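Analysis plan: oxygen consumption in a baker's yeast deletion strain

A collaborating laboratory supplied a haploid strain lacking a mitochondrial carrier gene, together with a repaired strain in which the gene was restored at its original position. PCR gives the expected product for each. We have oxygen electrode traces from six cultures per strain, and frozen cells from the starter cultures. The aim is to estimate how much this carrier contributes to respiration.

The repaired strain is a valid control only if it matches the mutant elsewhere, which PCR cannot show. Colony picking fixes stray mutations, tubes get confused, and all six cultures inherit the consequences. We will therefore test the pairing before interpreting the traces.

1. Sequence both whole genomes from the frozen starters, plus the parent if available, with minimal regrowth.
2. Align to one reference, confirm the deletion boundaries, and identify substitutions, indels, large deletions and foreign DNA. List unresolved regions.
3. Record each variant's coding effect and frequency, calculated as supporting reads divided by total reads at the site.
4. Compare the strains directly. Shared variants cannot alone explain a respiratory difference, whereas unshared ones might.

If only the deletion separates them, we will attribute any difference to it, allowing for effects on neighbouring genes. Otherwise, we will rebuild both strains from one colony, resequence them and repeat the measurements. Interim reports will give the measured difference and state that only the target was verified, with other mutations not excluded.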